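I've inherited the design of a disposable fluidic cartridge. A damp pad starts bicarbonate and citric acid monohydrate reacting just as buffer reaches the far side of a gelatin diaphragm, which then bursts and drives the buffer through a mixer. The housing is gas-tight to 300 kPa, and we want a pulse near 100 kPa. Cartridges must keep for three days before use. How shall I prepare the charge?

Escaping gas is the obvious fear, but the housing has a threefold margin. What catches my attention is that wetting and loading start together. If a barrier is losing strength from that moment, every delay in loading it lowers the pressure it finally releases.

My instinct would be to dry the acid, yet a damp pad supplies little water, so the crystals' share may matter. In coated gelatin capsules, drying costs roughly 60% of the burst pressure, probably through longer softening of the outlet. My diaphragm might do likewise, and I would be left blaming the mixer for a weak pulse.

I'll start with undried monohydrate, loading and foil-sealing at 15–19% relative humidity, with the pad and buffer sealed off separately. Since this geometry is untested, I'll compare it with dried acid, taking pressure traces from five fresh and five stored cartridges of each kind. If the concern applies, fresh dried charges should burst later and lower. Should only dried acid survive storage, I'll arrange to keep the buffer off the diaphragm until pressure has built.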